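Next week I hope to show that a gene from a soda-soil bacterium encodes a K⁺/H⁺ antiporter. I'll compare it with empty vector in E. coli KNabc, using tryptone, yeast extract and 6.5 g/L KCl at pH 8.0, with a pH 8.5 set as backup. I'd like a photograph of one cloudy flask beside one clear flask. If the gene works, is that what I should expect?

The standard recipe will give you two cloudy flasks at pH 8.0. Your KCl comes to 87 mM, which lets the vector strain grow, so a working antiporter will just look denser. The pH 8.5 backup could give two clear flasks even if the gene works.

For your photograph, keep pH 8.0 and add no KCl or NaCl. Use 100 mM HEPES–Tris with 1.0% tryptone and 0.5% yeast extract. Seed at 1% from pH 7.0 precultures grown without added KCl to an OD600 of 1.0, then incubate for 24 hours at 37 °C.

Add flasks for UmpAB and for Halomonas alkaliphila NhaD, which doesn't carry K⁺. Expect UmpAB to be cloudy, NhaD and vector to be clear, and all three to grow in parallel at pH 7.0. Your protein may not match UmpAB if it is weakly expressed, low-affinity or K⁺-only, so failure wouldn't disprove antiport.

If it grows, take the photograph, then support your claim with an everted-vesicle assay using sodium-free KCl.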